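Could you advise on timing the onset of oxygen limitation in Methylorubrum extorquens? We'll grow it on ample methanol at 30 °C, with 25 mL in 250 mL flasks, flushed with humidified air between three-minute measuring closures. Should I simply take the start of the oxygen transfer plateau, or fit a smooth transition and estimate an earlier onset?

Water loss is the usual concern in a long gassed run, but your humidified feed takes care of that.

Repeatedly shutting a culture in with a finite supply raises another question, because using up much of it would slow delivery. With only a few percent oxygen, this probably helps produce a shoulder lasting hours, so that the plateau comes well after growth first slows.

For that to operate, uptake must remove an appreciable fraction of the headspace oxygen. You are feeding air, which holds about six times as much as those mixtures. Depletion is then normally negligible, and a sharp corner is the expected shape. Take the start of the plateau as your onset.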